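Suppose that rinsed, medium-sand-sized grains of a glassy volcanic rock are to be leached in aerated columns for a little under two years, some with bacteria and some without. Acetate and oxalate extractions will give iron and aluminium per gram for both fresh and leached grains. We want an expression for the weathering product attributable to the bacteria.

Final minus fresh yield would understate new product, even making it negative. Write yield as Y = R + S, where R comes from starting material and S from new products. Then Y(t) − Y(0) = S − [R(0) − R(t)]. Such rock yields less after this much leaching, so the bracket exceeds S.

Check for that fall using fresh, early and final triplicates with blanks. If it appears, first try Y(bacteria) − Y(control), using replicated, equally leached columns. R(0) drops out, but R(t) may differ between treatments, so report a relative difference in extractable pools.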